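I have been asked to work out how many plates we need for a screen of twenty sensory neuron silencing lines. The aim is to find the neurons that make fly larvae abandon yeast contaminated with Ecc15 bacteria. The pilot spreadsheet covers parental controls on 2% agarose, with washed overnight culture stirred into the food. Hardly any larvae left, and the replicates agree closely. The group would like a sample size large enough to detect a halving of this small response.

The agarose is what catches my eye. Stationary-phase Ecc15 drives larvae off yeast on nutrient agar but essentially fails on agarose, apparently because the cells must restart their metabolism and yeast paste cannot do that alone. My power calculation would probably describe background wandering. No number of plates will reveal neurons for a cue that is missing.

I need a new pilot first. I will resuspend the culture in PBS at OD600 200, blend 100 µL into 0.5 g of yeast, and spot 100 µL portions on LB agar and agarose in parallel. After a 30-minute rest, each plate gets at least 40 rinsed second instars, kept dark and counted repeatedly for 2.5 hours. I want triplicates in three independent runs. Clean yeast, heat-killed Ecc15 and density-matched harmless E. coli go on LB too, and should all retain larvae.

I expect most parental larvae to leave live Ecc15 on LB. Once that is confirmed, I will size the screen from that response and its variation between runs, then test every line on rested LB patches.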